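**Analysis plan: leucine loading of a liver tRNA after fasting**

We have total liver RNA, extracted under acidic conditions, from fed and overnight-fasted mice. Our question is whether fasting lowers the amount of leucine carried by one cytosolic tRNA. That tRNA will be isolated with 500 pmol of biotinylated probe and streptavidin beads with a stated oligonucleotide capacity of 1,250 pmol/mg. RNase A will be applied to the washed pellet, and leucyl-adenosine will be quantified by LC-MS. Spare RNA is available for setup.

**Bead allowance.** The most consequential setting is bead mass, which will start at 1.25 × probe amount ÷ stated capacity, or 0.5 mg. A generous excess is customary in pull-downs, but here the beads remain in a very small digest. Once they can bind all the probe, doubling them captures little more and can remove half to two thirds of the signal. Impaired digestion is the suspected reason.

**Pilot.** Support for this starting value is slim and may not extend to our materials. We will run pooled RNA with 0.25, 0.5 and 1 mg of beads in triplicate and select the smallest mass with a near-maximal response. If sensitivity is inadequate, we will raise RNA input first.

**Sample processing.**

1. We will hybridize 250 µg of RNA, or the input chosen in the pilot, with probe in 500 µl of 2× SSC, pH 4.8, for one hour at 50°C.
2. After cooling, we will capture the hybrids, wash in the same buffer, and resuspend the beads in 10 µl of buffer.
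3. Each tube will receive 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, we will quench with 2.2 µl of 50% trichloroacetic acid.
4. We will centrifuge, withdraw a fixed aliquot, and add a constant amount of leucine-enkephalin. We will also measure the remaining supernatant, since pellets carry over varying volumes of wash.
5. We will sum the 2′ and 3′ isomer areas and report (analyte area ÷ standard area) × (total supernatant volume ÷ aliquot volume).

**Comparison.** Controls lacking RNase or using an unrelated probe must show no product. Fed and fasted animals will be compared at identical bead mass and RNA input. The volume correction does not repair losses from excess beads, and signal need not scale in proportion to RNA.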